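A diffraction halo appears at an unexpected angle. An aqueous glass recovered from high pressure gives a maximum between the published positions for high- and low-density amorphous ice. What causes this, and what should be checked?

Most often the glass really has an intermediate structure, through solute content or partial relaxation. The published positions, about 1.7 Å⁻¹ for low-density and 2.0 to 2.3 Å⁻¹ for high-density amorphous ice, apply to pure water and depend on preparation. First convert your angle to Q and confirm the wavelength, then consider these causes in order:

- Solute or annealing history may have shifted the halo. Compare with an uncompressed glass of the same composition and with water given the same pressure treatment. Expanded high-density ice normally sits at the low end of its range.
- The sample may have warmed during recovery or loading. A reduced exotherm in a piece from the holder supports this. Release pressure at 77 K, load under liquid nitrogen and precool every tool.
- Two forms may be overlapping. Look for extra width or a shoulder, and try fitting a weighted sum of the end-state patterns.
- Sample height or background may be wrong. Check holder or frost reflections, realign with silicon and subtract an empty-holder scan.

The most informative single experiment is to warm from 80 K in 5 K steps, or 2 K through the change. One halo growing at another's expense indicates two forms, while steady sliding suggests relaxation. If that remains ambiguous, use calorimetry or Raman spectroscopy before claiming a new form. In a pressure-annealed solution, the same large glass transition on first scan and rescan favors relaxation, though this may not hold for every system, so check it against the diffraction.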